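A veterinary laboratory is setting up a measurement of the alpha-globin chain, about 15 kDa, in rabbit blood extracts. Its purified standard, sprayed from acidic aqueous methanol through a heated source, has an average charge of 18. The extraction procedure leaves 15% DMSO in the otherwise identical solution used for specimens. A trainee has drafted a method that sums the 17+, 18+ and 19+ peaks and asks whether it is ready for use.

DMSO at roughly 5–15% can reduce protein charge in heated electrospray, even for chains that acid has already unfolded.

**1. Where are the specimen peaks likely to be strongest?**

Multiplying 18 by 0.85–0.9 suggests a centre around 15+ or 16+, two or three charges below the standard. Low volatility does not make DMSO a dependable supercharger.

**2. What could go wrong with the draft?**

It would sample the fading high-charge flank and miss the intensity gained at lower charges. Comparison with the DMSO-free standard could then underestimate the globin.

**3. How should the trainee choose the peaks?**

The shift is not seen consistently across laboratories, so she should measure it. She should record the standard's full envelope in the specimen solvent, with 15% DMSO and final source settings, and pick the three adjacent states with the greatest total intensity. The set should include the tallest peak and gain nothing from moving one charge either way. She then calculates m/z = M/z + 1.007 from the chain's heme-free average mass and calibrates in that same solvent.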